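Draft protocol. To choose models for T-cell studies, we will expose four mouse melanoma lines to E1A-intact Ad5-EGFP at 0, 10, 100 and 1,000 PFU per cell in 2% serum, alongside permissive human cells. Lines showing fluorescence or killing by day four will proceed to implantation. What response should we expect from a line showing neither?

Comments. Underdosing is an unlikely problem, given your top dose. But you are judging an early event by its later consequences, which hides every case that stops partway. Bacteria that survive ampicillin can similarly go uncounted on rich agar, possibly because forming a colony there asks too much of a damaged cell. Fluorescence and death are your colonies, and will undercount infected lines.

A line showing neither may still express E1A, raise MHC I and CD80, and respond in mice. The evidence is narrow, so measure each:

1. Blot for E1A at 24 and 48 hours, with an immediately washed carryover control.
2. Drop a line only if E1A is absent at 1,000 PFU per cell while the human control works.
3. Stain live cells for MHC I and CD80 at 100 PFU per cell, without gating on EGFP.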